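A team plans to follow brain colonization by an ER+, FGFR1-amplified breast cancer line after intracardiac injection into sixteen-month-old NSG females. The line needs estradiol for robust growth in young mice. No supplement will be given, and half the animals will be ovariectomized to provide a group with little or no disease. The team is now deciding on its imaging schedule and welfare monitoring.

1. What would a quick forecast of little disease get wrong?

It would treat the estrogen requirement seen in young mice as permanent. Old hosts can support metastases inside and outside the brain without estradiol. Progression can remain similar after ovariectomy, so the operated group cannot be assumed to be a negative control.

2. How should the team prepare?

It should expect extracranial tumors in most or all animals in both groups. It should image head and body separately for several months, look for signals rising above tumor-free background, and verify the sites at necropsy. Humane endpoints must cover systemic burden, which may force removal before brain lesions mature. Roughly a third of the mice may also be lost to aging. Because few lines have been examined, a pilot at the intended age should check these expectations.

3. Would growth after ovariectomy prove that the cells need no estrogen?

No. It would show that the ovaries are unnecessary in these hosts, but other estrogen sources remain. Why aging permits extracranial growth is still unknown.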